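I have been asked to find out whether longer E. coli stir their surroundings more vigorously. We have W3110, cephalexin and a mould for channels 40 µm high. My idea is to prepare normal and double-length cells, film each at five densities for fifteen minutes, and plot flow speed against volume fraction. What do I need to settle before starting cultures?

The strain comes first. Cephalexin can greatly increase clumping in wild-type W3110, so my two curves could differ through stickiness as well as length. I'll use the Antigen 43 deletion, Δflu, for both. That choice has worked in practice, but its clumping after treatment hasn't been compared directly with the parent's, and I need to inspect my own samples.

I'll grow it in tryptone broth at 34 °C to OD600 0.7, giving one flask 0.01% cephalexin for the final hour. That takes mean length from about 2 to 4 µm.

After identical washes, I'll bring both to my top volume fraction and watch for all fifteen minutes, counting groups that hold together as the swirls break up. Good swimming won't count as a pass. If groups persist, I'll try clearing debris or lengthening cells without the drug, and inspect again.

At 40 µm, I expect collective motion to build more slowly with volume fraction for the long cells. Once both suspensions stay dispersed, I'll run the series and attribute that gap to length.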